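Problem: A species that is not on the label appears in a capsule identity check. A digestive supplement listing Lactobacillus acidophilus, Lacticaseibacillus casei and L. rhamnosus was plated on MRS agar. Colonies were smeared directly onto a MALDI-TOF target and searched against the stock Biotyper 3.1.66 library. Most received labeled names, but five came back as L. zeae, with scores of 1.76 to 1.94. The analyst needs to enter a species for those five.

Likely cause: These colonies are probably L. rhamnosus. L. casei looks like the natural answer because it is closer to L. zeae and has only one library spectrum. However, directly smeared L. rhamnosus can miss all thirteen of its own entries and match L. zeae at 1.7–2.0.

Remedy:

1. Read the ranked matches. A near tie between L. casei and L. zeae tentatively favors L. casei only at high scores, around 2.2.
2. Respot with 70% formic acid, which may improve the spectra.
3. Make the first PCR an L. rhamnosus assay known to exclude L. zeae and L. casei. Use those two and L. paracasei as negative controls, and L. rhamnosus as the positive.
4. Confirm positives with an independent assay before entering a name.
5. If the DNA is amplifiable but tests negative, try L. casei and L. paracasei assays, then housekeeping gene or genome sequencing.

Limits: This expectation rests on one laboratory's experience. It may not carry over to updated or in-house libraries, full protein extraction, or sources such as raw milk.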